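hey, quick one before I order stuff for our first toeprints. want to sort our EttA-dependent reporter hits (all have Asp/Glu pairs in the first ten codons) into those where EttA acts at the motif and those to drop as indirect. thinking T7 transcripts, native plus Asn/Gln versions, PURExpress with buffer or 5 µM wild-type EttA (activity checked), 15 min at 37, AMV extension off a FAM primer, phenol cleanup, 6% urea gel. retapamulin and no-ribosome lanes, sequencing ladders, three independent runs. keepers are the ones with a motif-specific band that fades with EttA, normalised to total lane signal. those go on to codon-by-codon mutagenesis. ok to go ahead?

The assay should see a ribosome that pauses at the motif and stays put. Its toeprint would fall roughly 15 to 17 nucleotides downstream of the P-site codon, and your ladders and retapamulin lane should distinguish it from the start complex. The Asn/Gln substitutions could alter RNA structure and create or remove AMV stops, but the no-ribosome lanes cover that.

A band could also fade because EttA lets fewer ribosomes reach the motif, since it can restrain the first elongation step when ADP is high. That seems unlikely to dominate in 15 minutes with energy regeneration, and you would probably see signal building up at the start codon. Normalising to total lane signal is reasonable for loading and recovery.

My real concern is dropping the negatives. Acidic residues early in a nascent chain can destabilise the ribosome while the exit tunnel is still mostly empty, leading to subunit splitting or peptidyl-tRNA drop-off. A toeprint needs a complex that survives until the reverse transcriptase arrives. If EttA prevents abortion at one of your motifs, there may be no band without EttA because the ribosome has left, and none with it because the ribosome has moved on. A direct target would then look indirect. Retapamulin only shows that the transcript initiates, so it would not expose this.

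Go ahead and order, with one change: treat hits without a fading band as unresolved, and measure full-length product before dropping them. Translate their native and Asn/Gln reporters in PURExpress with and without EttA, and keep any where EttA raises native output and the substitution largely removes that dependence. I'm fairly confident your toeprint positives will deserve mutagenesis. I can't say how many direct targets would leave no band, but early acidic motifs make that a real risk.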